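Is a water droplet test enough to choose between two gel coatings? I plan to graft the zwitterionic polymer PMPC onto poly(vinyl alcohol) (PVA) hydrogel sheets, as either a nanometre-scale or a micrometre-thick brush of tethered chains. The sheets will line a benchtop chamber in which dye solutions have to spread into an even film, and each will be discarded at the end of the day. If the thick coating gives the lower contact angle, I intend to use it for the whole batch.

**Best answer:** Yes, choose the one with the lower contact angle, and expect that to be the thick brush.

There is a use of these same materials in which that rule picks the wrong coating. On PVA implanted in the mouse abdominal cavity, micrometre-thick PMPC wets perfectly but produces scar capsules several times thicker than uncoated gel does. A nanometre brush hardly alters wetting, yet prevents encapsulation at 40 days. People making those implants need to keep the chains short and judge the result in animals against bare gel.

Your sheets will spend their working life in a chamber of dye solution. A scar capsule is built by a living host, so whatever feature of the thick brush provokes it has nothing to act on there. What you need is for water to spread, and contact angle measures that directly. Shortening the chains would give up the very property you want, since a short brush leaves PVA wetting much as it did before.

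Measure the angles as planned and coat the batch with the thick brush if it wins.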